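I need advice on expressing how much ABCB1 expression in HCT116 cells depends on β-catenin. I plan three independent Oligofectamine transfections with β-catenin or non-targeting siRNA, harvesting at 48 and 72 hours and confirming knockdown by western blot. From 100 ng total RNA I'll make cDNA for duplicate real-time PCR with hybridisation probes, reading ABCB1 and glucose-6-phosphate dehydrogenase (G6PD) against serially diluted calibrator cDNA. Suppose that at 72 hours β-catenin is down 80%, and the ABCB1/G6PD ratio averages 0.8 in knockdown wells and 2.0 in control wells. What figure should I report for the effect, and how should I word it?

Oligofectamine perturbs membranes, short duplex RNA can trigger stress responses, and any serum-free interval adds its own disturbance, so each could nudge a stress-responsive gene like ABCB1. Your non-targeting wells receive all three, however, so these shared effects are unlikely to explain a 2.5-fold difference. A sequence-specific off-target effect isn't shared and would take a second siRNA to exclude, but ABCB1 is an established TCF/β-catenin target, which makes on-target action much likelier.

The knockdown could also affect G6PD by slowing growth. To create your result, though, G6PD would have to rise 2.5-fold, whereas reduced growth signalling would more plausibly lower it and slightly understate the effect. With equal RNA inputs, your existing G6PD values would reveal such a shift, and the calibrator curves already account for amplification efficiency.

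Report a 60% reduction, since 0.8/2.0 is 0.40, with an interval from the three transfections. You could write: "At 72 hours, β-catenin siRNA lowered β-catenin protein by 80% and G6PD-normalised ABCB1 mRNA by 60% relative to non-targeting siRNA in HCT116 cells." That supports substantial dependence on β-catenin. Don't scale it to 75% for complete knockdown, because the response need not be linear.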